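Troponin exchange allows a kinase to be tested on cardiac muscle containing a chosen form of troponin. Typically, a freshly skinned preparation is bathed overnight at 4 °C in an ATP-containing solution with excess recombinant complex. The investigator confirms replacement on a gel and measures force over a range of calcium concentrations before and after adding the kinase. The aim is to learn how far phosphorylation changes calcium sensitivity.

The telling detail is that fresh tissue spends hours with ATP. Retained kinases probably act on the incoming troponin I despite the cold, and it can end up averaging nearly one phosphate per molecule, enough to mask a response. Therefore, dephosphorylate after exchange. Wash out ATP and EGTA, then apply lambda phosphatase (3,000 units/mL, with 1 mM MnCl₂) for one hour at room temperature. Wash in relaxing solution and record the baseline at once. Because the evidence is limited, confirm by Phos-tag blotting that phosphorylation is below 0.1 mol Pi/mol.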